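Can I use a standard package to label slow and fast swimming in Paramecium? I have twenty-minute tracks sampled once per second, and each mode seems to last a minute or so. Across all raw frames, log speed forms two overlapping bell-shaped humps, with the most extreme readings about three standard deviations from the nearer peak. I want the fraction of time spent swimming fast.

Best answer: Yes, fit an ordinary two-state hidden Markov model with Gaussian emissions to log speed. Gaussians cause trouble when isolated frames land far from both states, because one such frame can force a false switch. That calls for Student's t emissions, shared covariance and a fixed switching penalty. Your raw readings stay within two bell-shaped humps, so those outliers are absent. Estimate the means, variances and transitions as usual, run forward-backward, and average the posterior probability of the fast state across frames to obtain your fraction.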